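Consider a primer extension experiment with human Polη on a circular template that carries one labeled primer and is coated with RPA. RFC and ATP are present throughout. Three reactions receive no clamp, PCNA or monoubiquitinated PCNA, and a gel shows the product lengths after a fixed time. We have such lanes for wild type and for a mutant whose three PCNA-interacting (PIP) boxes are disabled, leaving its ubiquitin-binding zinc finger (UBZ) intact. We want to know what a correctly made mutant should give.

1. Define the measurement. Let F be the signal from primers extended beyond a fixed length, divided by all primer signal in the lane. Call its value without clamp F0.

2. Account for the substrate. When a clamp is supplied, RFC loads it onto some fraction q of the templates, and it cannot slide off a circle. The reaction now contains a different substrate, whether or not the polymerase binds PCNA.

3. Combine the populations. Let a be the extension on loaded templates relative to unloaded ones. In a simple approximation, away from saturation, F = (1 − q)F0 + qaF0.

4. Divide by the same protein's basal value. This gives R = F/F0 = 1 + q(a − 1).

5. Consider wild type. Loading apparently makes the primer end harder to reach, but the internal boxes PIP1 and PIP3 overcome this and allow stimulation. Thus a and R exceed one, and ubiquitin raises them further.

6. Remove all three boxes. Predicting R = 1 assumes that a = 1, meaning that loading costs nothing. In fact, the obstacle remains while the means of overcoming it is gone, so a and R fall below one.

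7. Add ubiquitin to the clamp. Stimulation through the UBZ requires at least one PIP box, so R stays below one. Demanding unchanged or partly rescued extension would reject good preparations.

8. Derive the decision. Accept a mutant whose F0 matches a reference preparation and whose two ratios are below one, provided wild type is stimulated by the same reagents. If R equals one, check for failed loading (q = 0) or saturation. If it exceeds one, suspect a mix-up or contaminating polymerase.

The obstruction is inferred from limited qualitative evidence, and this model gives only the direction of change. Omit RFC to test dependence on loading, and obtain numerical limits from replicate verified preparations under your own conditions.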